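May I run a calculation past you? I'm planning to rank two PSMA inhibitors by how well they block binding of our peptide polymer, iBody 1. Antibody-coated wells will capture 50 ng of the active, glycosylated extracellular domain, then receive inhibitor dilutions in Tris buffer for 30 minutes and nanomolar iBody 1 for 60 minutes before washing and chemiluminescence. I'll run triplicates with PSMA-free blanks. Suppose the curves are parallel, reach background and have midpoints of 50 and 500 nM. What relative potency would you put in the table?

Both midpoints depend on how strongly iBody 1 competes, and a multivalent probe can push them well above the inhibitors' true dissociation constants. With the same probe concentration and timing, though, that factor should largely cancel in the ratio. Very different dissociation rates could upset the cancellation, but nothing here suggests them, and parallel curves reaching background fit a shared mode of competition.

The other thing I would check is whether PSMA soaks up enough inhibitor to distort the lower midpoint. Fifty nanograms is roughly 0.5 pmol of sites, or about 5 nM in an assumed 100 µl, even with complete capture. That would shift a 50 nM midpoint by only a few nanomolar, too little to affect your conclusion.

I would enter the 50 nM inhibitor as tenfold more potent, giving relative potencies of 10 and 1 with the 500 nM compound as the reference. List both values as IC50s for blocking iBody 1 binding, and state the probe concentration and incubation times so that nobody reads them as Ki values.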